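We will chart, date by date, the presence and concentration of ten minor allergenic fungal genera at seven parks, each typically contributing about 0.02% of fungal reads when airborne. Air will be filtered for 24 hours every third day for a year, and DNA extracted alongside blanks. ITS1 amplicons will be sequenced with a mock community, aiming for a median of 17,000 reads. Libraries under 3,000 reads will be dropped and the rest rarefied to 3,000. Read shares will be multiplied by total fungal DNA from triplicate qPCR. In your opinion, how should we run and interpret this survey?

A spore must be caught on the filter, broken open, recovered as DNA, amplified and finally sampled as a read. Tough walls leave some DNA behind, while primer mismatches, amplicon length and ribosomal copy number favour some genera over others. These biases could be severalfold, but they are fairly consistent within a genus, so they affect comparisons between genera more than trends over time. A mock community containing the targets helps to size them.

The decisive loss comes when reads are sampled. A genus at 0.02% contributes an expected 3.4 reads in a library of 17,000 and is missed about 3% of the time. At 3,000 reads, it contributes 0.6 and is missed about 55% of the time, despite being airborne. Rarefying would be nearly harmless only for genera many times more abundant than these.

Multiplying by total fungal DNA cannot restore the discarded reads. Most samples will give zero, and the rest will jump between shares of 0.033%, 0.067% and so on. Averages over many dates remain roughly unbiased, but the daily charts will show false arrivals, disappearances and spikes. A bloom of a dominant fungus will also push the targets below detection even if their concentrations are unchanged.

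The survey should therefore not be rarefied for this purpose. Use all reads, model the counts with library size as an offset, and scale by qPCR and air volume, reporting ITS copies per cubic metre with intervals. Roughly 15,000 reads give 95% detection at 0.02%, so nearly half the planned libraries may still fall short. About 125,000 reads would give 25 target reads and 20% counting error. Sequence to around that depth, or use genus-specific qPCR or digital PCR, check low counts against the blanks, and report each zero as below that sample's detection limit.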